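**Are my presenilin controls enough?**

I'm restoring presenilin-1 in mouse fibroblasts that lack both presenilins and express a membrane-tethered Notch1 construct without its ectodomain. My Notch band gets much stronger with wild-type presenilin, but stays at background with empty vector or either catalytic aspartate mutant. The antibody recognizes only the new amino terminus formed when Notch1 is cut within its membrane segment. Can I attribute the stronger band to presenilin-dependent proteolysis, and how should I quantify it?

**Best answer**

Yes, your controls suit that claim.

There is a similar experiment in which they would fall short. When a protease increases the amount of an intact membrane protein, its aspartates may be helping it bind and preserve that protein. Both mutants can then lose the effect for a reason unrelated to cleavage. In that case you would measure binding and add a noncleaving variant with both aspartates present, usually by changing the PAL motif.

Your antibody removes that ambiguity. The end it detects does not exist until Notch has been cut, so preserving uncleaved Notch cannot itself supply the signal. You are measuring the reaction product, and you can proceed in the standard way.

1. Run vector, wild type and both mutants side by side in independent transfections, using equal amounts of Notch plasmid and the same harvest time.

2. Blot for presenilin to confirm expression. Wild type is normally processed into two fragments, whereas aspartate mutants remain full length, so allow for that when comparing lanes.

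3. Probe with an antibody against total Notch or its tag. This confirms that the blank lanes had substrate available.

4. Check that the product has the expected size, and measure it within the linear range of your detection system.

5. Subtract background, normalize to a loading control and express each value relative to wild type. Show the individual replicates and their uncertainty.

6. If you want independent confirmation, treat the wild-type cells with a gamma-secretase inhibitor such as DAPT, which should suppress the band.

You can then report that formation of the Notch intracellular domain requires catalytically active presenilin. Describe the values as product levels, since the amount present reflects degradation of the fragment as well as its production. There is no need to build further mutants or run pull-downs for this question.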